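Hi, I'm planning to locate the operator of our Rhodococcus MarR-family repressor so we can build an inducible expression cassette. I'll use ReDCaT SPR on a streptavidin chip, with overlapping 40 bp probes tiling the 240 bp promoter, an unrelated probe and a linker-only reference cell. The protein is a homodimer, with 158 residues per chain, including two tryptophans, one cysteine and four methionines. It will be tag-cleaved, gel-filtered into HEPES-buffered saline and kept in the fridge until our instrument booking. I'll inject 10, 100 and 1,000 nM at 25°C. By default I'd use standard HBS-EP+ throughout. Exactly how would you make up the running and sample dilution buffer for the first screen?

Most of HBS-EP+ suits your screen. Its 150 mM salt and surfactant limit nonspecific binding, and your unrelated probe and reference cell will expose what remains at 1,000 nM. EDTA could strip a metal cofactor, but most MarR repressors bind DNA without one, and nothing you describe suggests an exception. Nor should you need a ligand, since ligands usually release these proteins from DNA. The tryptophans and methionines are unlikely to oxidize appreciably during ordinary dark, cold storage.

The cysteine is more of a concern. Several MarR proteins sense oxidants through a single cysteine per chain, and its oxidation, sometimes to a disulfide between subunits, can abolish operator binding. Yours may be buried or irrelevant, which the residue count cannot tell us. However, the protein comes from a reducing cytoplasm and will wait in aerated buffer without reductant for an unspecified time. If it oxidizes, every tile could look negative, and neither control would distinguish inactive protein from a missing operator.

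A reductant costs very little here. A cytoplasmic repressor is unlikely to need a structural disulfide, streptavidin has none, and the DNA and biotin linkage will tolerate it. DTT adds a small bulk refractive signal, which matched buffers and reference subtraction will remove.

I would therefore use 10 mM HEPES pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% P20, with 1 mM DTT added fresh on the day. Use that same batch for running, protein dilutions and blank injections. Because higher oxidation states of cysteine cannot be reversed by DTT, also include 1 mM TCEP, neutralized, in the gel-filtration and storage buffer, where it will last better. Oxidation is only a possibility for this particular protein, but a falsely blank screen is plausible enough that I would keep it reduced from purification onward.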